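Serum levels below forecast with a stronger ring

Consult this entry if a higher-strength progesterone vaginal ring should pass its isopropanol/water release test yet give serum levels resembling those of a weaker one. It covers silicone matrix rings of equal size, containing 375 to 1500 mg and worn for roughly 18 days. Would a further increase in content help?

More drug within this range will add little. These rings release almost equal amounts in the vagina, despite a roughly threefold spread in solvent, so forecasts scaled from solvent release or content are too high.

Collect a few equally worn rings at two strengths differing at least twofold. Assay them, confirm that ample drug remains, and subtract the residue from the initial content. If the losses are similar, stop raising the content. Rebuild the forecast by slowing each strength's modelled release to match its measured loss.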